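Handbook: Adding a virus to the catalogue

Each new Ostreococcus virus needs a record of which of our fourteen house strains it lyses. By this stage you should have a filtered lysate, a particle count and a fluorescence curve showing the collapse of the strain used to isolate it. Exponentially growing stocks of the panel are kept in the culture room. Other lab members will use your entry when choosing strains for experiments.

1. Test every strain in liquid and soft agarose, because liquid often misses lysis of less susceptible hosts, and plates occasionally miss lysis too.
2. Match lysate, starters, light and temperature so the results are comparable.
3. Spot 3 µl twice on cells in 0.15% agarose and read after seven days.
4. Follow liquid cultures (10^6 cells and 10^7 particles per ml) against controls for fifteen days, since lysis can be slow.
5. Repeat disagreements with dilutions, because discrete plaques indicate propagation.
6. Record each format separately, as one score hides assay dependence.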